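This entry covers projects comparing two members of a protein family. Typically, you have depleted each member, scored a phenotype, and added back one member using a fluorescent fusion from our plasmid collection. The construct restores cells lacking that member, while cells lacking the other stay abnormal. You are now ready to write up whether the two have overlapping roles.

1. Hold any claim of non-redundancy. A fusion can fully rescue its own depletion yet fail at a substitution that the native protein manages.
2. Repeat both rescues with untagged, knockdown-resistant versions of each member, marking cells with a separate fluorescent protein. This is the deciding test.
3. Include the fusion and immunoblot everything, because unequal doses can mimic tag interference.
4. Accept untagged cross-rescue as substitution at that dose. Trust failure only with adequate expression, self-rescue and successful rescue by the missing member, since these exclude simple technical faults.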